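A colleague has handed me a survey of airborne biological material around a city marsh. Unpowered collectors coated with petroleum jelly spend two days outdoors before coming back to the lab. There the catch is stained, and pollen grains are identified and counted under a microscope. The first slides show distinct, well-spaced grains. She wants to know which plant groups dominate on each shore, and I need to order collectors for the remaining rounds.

I should reorder the greased collectors and carry on as planned. Sticky surfaces become a concern when the catch must go through DNA extraction and PCR, as in airborne vertebrate surveys. For that job I would choose dry cotton gauze with DNeasy Blood & Tissue, because paraffin can yield fewer taxa and plate seals give spurious bands.

Here the grains are identified by sight, so nothing has to be extracted or amplified. The jelly simply holds them for counting. I will keep exposure and counted area consistent and compare the shores.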